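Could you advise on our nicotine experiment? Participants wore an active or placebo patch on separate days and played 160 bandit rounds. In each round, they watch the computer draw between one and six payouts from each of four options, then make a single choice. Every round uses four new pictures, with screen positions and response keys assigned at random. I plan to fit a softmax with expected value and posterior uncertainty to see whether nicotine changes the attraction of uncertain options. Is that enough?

Yes. A decaying choice trace matters when people revisit the same arms, because their recent favourites become the least uncertain and habit can pass for uncertainty avoidance. Your options are new every round, and the computer determines how well each is known. Randomisation also keeps any key or position habit from lining up with uncertainty.

Go ahead with your plan. Calculate each option's posterior mean μ and standard deviation σ from the displayed payouts, fit P(i) ∝ exp[β(μ_i + φσ_i)] with hierarchical nicotine shifts on β and φ, check recovery, and report φ's shift with its interval.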